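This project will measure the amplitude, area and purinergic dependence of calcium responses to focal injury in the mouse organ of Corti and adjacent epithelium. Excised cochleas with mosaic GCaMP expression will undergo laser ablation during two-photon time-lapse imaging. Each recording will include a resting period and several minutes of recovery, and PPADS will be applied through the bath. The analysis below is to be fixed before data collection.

We will judge every outcome against identically ablated indicator-negative littermates. Injured epithelium can brighten for about a minute without GCaMP, and PPADS diminishes that brightening, so recovery and blockade alone would leave its origin undecided. Because the phenomenon is sporadic and sparsely characterised, we will measure it in several animals matched for age, turn, depth, excitation power, gain and lesion size.

Regions will be drawn on standard-deviation projections and classified by GFP immunostaining. After quiet-region subtraction, amplitude will be ΔF relative to the 30-second preablation mean. Responses must exceed baseline by three standard deviations and then decline. ΔF/F₀ will be secondary, since low baselines inflate it.

For diffuse activity, we will count pixels above a fixed threshold, subtract the preceding 30-second running mean, and integrate positive deflections. The immediate postablation deflection will be assessed from regional traces instead.

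Both genotypes will receive within-cochlea drug comparisons at fresh sites, with drug-free pairs controlling for order.

A calcium interpretation will require signals that follow expressing cells, with amplitudes and drug-induced reductions clearly above those of the negatives.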